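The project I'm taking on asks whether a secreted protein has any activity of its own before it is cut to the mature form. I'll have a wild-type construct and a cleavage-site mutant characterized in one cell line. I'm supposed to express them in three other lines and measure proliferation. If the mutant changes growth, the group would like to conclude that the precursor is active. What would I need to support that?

I'd need evidence from each host, because one validation may not travel. Human GDF15 shows the problem: R193A shifts secreted protein toward precursor in SW480, HCT116 and LoVo, while Caco-2 still gives a mature-sized band.

Why would that be? Possibly Caco-2 cuts a second motif, still cuts at or near the mutated site, or contributes its own GDF15. My next step is the same whichever is true. My protein may behave differently, but I'll treat any unchecked line as possibly containing the mature form.

In all three lines I'll express C-terminally tagged wild type and mutant together in parallel wells, then compare their conditioned media on one reducing blot. Probing for the tag leaves out endogenous protein. I won't rely on lysates, which can look unprocessed even with wild type.

If both lanes show mature-sized protein, the block is incomplete, and I'll first try searching the whole precursor, mature region too, for candidate backup sites with two arginines two residues apart, meaning two residues lie between them.

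I'll claim precursor activity only in lines where the mutant leaves negligible mature protein.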